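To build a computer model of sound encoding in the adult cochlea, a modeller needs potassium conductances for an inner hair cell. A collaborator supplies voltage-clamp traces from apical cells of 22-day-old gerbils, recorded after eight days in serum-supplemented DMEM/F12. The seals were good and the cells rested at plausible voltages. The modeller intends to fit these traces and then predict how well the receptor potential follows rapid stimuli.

**1. What would the fitted model get wrong?**

It would probably respond too slowly. Although such cells stay recordable for eight days, ordinary medium leaves them without fast BK current by around day 5. They also regain the immature inward rectifier I_K1, roughly 100 pA by day 8. Millimolar calcium suppresses the resting transducer current that keeps them mature, yet their resting voltage can look normal.

**2. How can the modeller check the files?**

He should read the current 0.7–1 ms into a step from −84 mV to about −25 mV, where mature cells pass nanoamperes. He should then inspect hyperpolarising steps from −64 mV for an activating inward current, without fitting leak at very negative voltages. The expected time course is based on few cells, so this check matters.

**3. Which data should he request?**

Acute recordings should supply the adult parameters. If culture is necessary, roughly 2.2 mM HEDTA, adjusted to give 40 µM free calcium, retains more BK by opening transducer channels. Those cells still need comparing with fresh tissue.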